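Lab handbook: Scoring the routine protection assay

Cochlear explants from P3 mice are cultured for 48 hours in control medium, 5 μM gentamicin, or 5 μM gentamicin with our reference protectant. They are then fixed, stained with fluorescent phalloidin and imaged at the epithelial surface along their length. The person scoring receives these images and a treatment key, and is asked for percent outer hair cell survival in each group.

Count the bundles in the images you have. Surface counts become misleading after cisplatin, which can leave enough bundles without cell bodies to inflate survival and so requires a body marker. This assay uses gentamicin at 5 μM for 48 hours, where such remnants amount to only a couple of percent. The ordinary count is a reasonable approximation, and no additional stain is needed.

1. Have a colleague code the files and hold the key. Knowing the treatment can sway decisions about damaged bundles.
2. Mark two 220 μm segments per explant, one 20% of the way from the base and one 20% of the way from the apex. Fixed lengths and positions make explants comparable and stop you from picking attractive fields.
3. Check that each segment is in focus and free of folds or dissection tears, and log any exclusions before decoding. Handling damage should not be attributed to the drug.
4. Count the bundles in the outer hair cell rows, leaving out the single inner row. The two cell types differ in sensitivity. Include bundles that touch the starting boundary and omit those that touch the finishing boundary, so that edges are treated consistently.
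5. Decode the files and average the counts for each group and position. Use one value per explant at each position, because neighboring cells are not independent replicates.
6. Calculate survival as 100 × mean treated bundle count / mean control bundle count. Take controls from the same run to allow for variation between cultures.
7. Present basal and apical results separately. Gentamicin can spare the mid-apical region, so pooling could dilute both the injury and the protection.
8. Report the number of explants and the spread, and state that survival was estimated from phalloidin-stained bundles at fixation. Readers then know exactly what was measured.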